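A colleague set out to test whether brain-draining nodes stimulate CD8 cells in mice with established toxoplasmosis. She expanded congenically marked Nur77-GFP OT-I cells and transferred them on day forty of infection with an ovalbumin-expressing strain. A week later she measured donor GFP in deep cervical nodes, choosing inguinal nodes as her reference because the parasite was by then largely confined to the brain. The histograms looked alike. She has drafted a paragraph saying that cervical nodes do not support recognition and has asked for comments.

The conclusion does not follow, chiefly because GFP in expanded cells at day seven can look the same whether antigen is present or absent. Division may meanwhile differ roughly fivefold. This failure is unexplained and has been described in only one setting, so she should test her reporter against an antigen-negative infection.

Her reference is also unsuitable. Inguinal nodes can contain just as high a proportion of divided donors as cervical nodes. Scarce parasite DNA does not rule out antigen left from the acute phase.

She should repeat the transfer alongside mice infected on the same day with the parental strain, adding CellTrace Violet to the cells just before injection. After seven days, she should select donors by congenic marker and determine what percentage are as dim in violet as unlabelled host CD8 cells. The deciding quantity is the mean percentage with ovalbumin minus the parental mean, calculated separately for each node type. A consistent excess across experiments, analysed as blocks, demonstrates antigen-dependent stimulation. To attribute it specifically to cervical nodes, she would also need earlier sampling or an egress block after homing.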